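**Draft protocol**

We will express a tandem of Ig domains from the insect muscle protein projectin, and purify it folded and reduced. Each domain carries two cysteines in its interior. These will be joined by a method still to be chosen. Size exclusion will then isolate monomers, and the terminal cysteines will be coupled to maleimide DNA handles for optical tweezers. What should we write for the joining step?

**Comments**

Stray oligomers are the familiar concern, but your column will remove them.

More important is that the chemistry must happen beneath a compact outer layer, where applied reagents often barely penetrate. Nematode larvae, for example, can stain falsely negative until their cuticle is digested enough to admit antibodies, and the time needed varies inexplicably between strains.

Your folds may similarly shield their cysteines, leaving you pulling reduced protein labelled as oxidized. In titin, interior pairs largely withstand days of 0.3% peroxide, probably for this reason, whereas adding copper oxidizes most overnight. Treat those conditions as a starting point for projectin:

1. Remove reductants and chelators, and reserve an untreated sample.
2. Incubate overnight with 1 mM CuCl₂ and 0.3% hydrogen peroxide, testing 4 °C and room temperature.
3. Add 20 mM TCEP for 30–60 minutes on ice. This should reduce only accessible bonds.
4. Run size exclusion, check intact mass, and attach the handles.
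5. Confirm conversion by counting shortened unfolding steps against the untreated sample.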